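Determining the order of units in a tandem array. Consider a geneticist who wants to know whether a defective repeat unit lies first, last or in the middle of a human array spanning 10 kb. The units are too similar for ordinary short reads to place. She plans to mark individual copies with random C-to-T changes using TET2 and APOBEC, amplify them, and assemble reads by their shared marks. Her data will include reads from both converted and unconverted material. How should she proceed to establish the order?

The essential step is to supply 5-methyl-dCTP in the PCR that follows conversion. Unit order is read from molecules that cross the entire array, and converted molecules of this length amplify poorly or not at all with standard dNTPs. They amplify efficiently when the methylated nucleotide is included. A worker who regards it solely as a marking reagent will leave it out, and may then attribute the missing product to broken DNA.

The procedure begins with a PCR across the array using dCTP and 5-methyl-dCTP in a 1:1 ratio, which methylates about 40–60% of cytosines at random. An aliquot is withheld for sequencing without conversion. In the rest, TET2 protects the methylated bases and APOBEC completely deaminates the unprotected ones.

The converted DNA is then amplified with 5-methyl-dCTP present once more. This requires nested primers whose sites largely resist conversion on one strand, and a long-range polymerase that tolerates both uracil in the template and the modified nucleotide. Because methylcytosine pairs with G, each pattern is retained. Equal parts of the two cytosine nucleotides may be tried first, but the best ratio at this stage is undetermined.

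Support for the additive is limited to a passing observation at one locus, and its mechanism is unknown. Each new array therefore calls for a pilot in which one converted sample is amplified with and without it. Total cytosine nucleotide, magnesium and cycling are held equal, and the full-length bands are compared on a gel.

After sequencing, reads with matching patterns are joined from one flank to the other. The unconverted reads serve to restore the original bases, and the defective unit's position is read from the assembly. Since the additive's effect on fidelity remains open, that position should agree across separately marked molecules.

Failure of both pilot reactions calls for checks of the template, primers and polymerase. Otherwise, the geneticist should retain the additive if it increases full-length product, and use standard dNTPs if they perform at least as well.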